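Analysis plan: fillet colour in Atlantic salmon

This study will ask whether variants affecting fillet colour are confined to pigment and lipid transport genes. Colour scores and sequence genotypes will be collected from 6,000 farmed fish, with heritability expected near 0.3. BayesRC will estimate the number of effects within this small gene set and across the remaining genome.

Outside counts will be interpreted against simulations, because BayesRC is known from simulated cattle traits to be capable of fitting hundreds or thousands of effects in a class with no causal variants.

Using all 6,000 genotypes and the estimated heritability, we will generate several traits controlled entirely by the gene set, spanning plausible effect numbers and sizes, and analyse them with identical settings. An observed outside count well above theirs will be reported as possible signal from other loci. A similar count will be reported as demonstrating neither confinement nor outside contributions.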